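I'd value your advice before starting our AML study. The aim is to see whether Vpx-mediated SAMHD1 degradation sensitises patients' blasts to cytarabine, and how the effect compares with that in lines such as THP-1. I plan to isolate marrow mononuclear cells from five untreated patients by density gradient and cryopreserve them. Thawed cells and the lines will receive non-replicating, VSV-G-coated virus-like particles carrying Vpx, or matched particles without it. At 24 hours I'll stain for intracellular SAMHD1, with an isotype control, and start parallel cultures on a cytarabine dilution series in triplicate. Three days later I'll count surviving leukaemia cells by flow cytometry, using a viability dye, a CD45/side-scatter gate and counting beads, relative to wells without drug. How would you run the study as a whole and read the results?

I'd keep the design, but read each sample's sensitisation against how many of its blasts actually lost SAMHD1. I expect Vpx to lower the cytarabine IC50 in SAMHD1-rich cells, because SAMHD1 hydrolyses the active metabolite ara-CTP, but a raw comparison with THP-1 may well understate the effect in patients.

The reason is delivery. THP-1 takes up VSV-G particles readily, whereas thawed, largely quiescent blasts can have less LDL receptor and vary between donors. Could that matter enough? Suppose a dose leaves 80% of control cells alive but only 20% of depleted cells. Reaching 90% of cells gives 26% survival, while reaching 30% gives 62%, with identical biology. Particles without Vpx don't correct for that.

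Fortunately, your stain provides the measurement you need. I'd analyse it within the blast gate, recording baseline intensity and the percentage that becomes SAMHD1-low. First titrate particles on a spare vial from each patient, aiming for depletion comparable to the lines without toxicity, and use cytokine-supported medium so that the blasts survive and cycle. Then run your dose series, normalise each particle arm to its own drug-free wells, and calculate a paired IC50 shift for each patient.

Good depletion with a shift supports sensitisation. Good depletion without one suggests SAMHD1 isn't limiting under those conditions, and low baseline SAMHD1 leaves little to gain. A sample with poor depletion and little shift is inconclusive, so compare patients with lines only at similar depletion.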